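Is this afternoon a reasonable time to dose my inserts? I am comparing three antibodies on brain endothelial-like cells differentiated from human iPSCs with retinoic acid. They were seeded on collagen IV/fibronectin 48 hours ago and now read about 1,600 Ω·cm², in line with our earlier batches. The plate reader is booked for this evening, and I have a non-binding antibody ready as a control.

Dose today, after confirming that each insert meets your usual resistance criterion. Waiting about a week matters for brain endothelial-like cells made from mouse embryonic stem cells, which are still leaky at two days and need daily feeding until they plateau. Yours come from human iPSCs, which commonly peak around 48 hours, and your readings show a tight layer already. Holding them longer could let the barrier decline. Run the three antibodies beside your non-binding control, sample the lower chamber as planned, and calculate permeability in the normal way.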